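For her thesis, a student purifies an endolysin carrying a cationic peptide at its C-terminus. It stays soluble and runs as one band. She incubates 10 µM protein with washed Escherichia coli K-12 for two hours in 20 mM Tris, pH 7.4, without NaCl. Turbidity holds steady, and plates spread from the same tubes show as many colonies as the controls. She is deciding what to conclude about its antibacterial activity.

**1. Do the two measurements establish that the fusion is inactive?**

They do not. Plating catches deaths that turbidity misses, but both readings came from one solution. A fusion can do nothing in salt-free Tris at pH 7.4, yet kill by several logs in HEPES at that pH or in slightly more alkaline Tris, sometimes only after hours.

**2. What experiment should she run next?**

She should split washed cells, about a million CFU/mL, four ways: 20 mM Tris or 20 mM HEPES, at pH 7.4 or 8.0. She should set pH at the incubation temperature, 37°C, because warming lowers the pH of Tris. Each arm needs a control given an equal volume of storage buffer. At 0, 1, 3, 6 and 12 hours, she neutralizes, plates and calculates log10(control CFU/treated CFU), excluding arms whose controls die.

**3. How should she interpret the outcome?**

Meeting a preset threshold, say one log, in three independent cultures makes the fusion conditionally active. Uniform negatives justify dropping it, with the tested conditions listed. Little evidence exists on which buffers suit which fusions, so her own counts must decide.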